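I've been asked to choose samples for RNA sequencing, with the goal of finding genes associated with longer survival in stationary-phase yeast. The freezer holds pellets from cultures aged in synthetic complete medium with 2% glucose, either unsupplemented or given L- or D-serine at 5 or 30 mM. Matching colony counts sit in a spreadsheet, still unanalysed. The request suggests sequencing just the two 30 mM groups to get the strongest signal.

I need the lifespans before I pick pellets. At 10–30 mM, D-serine tends to extend life too, although by less than L-serine. The proposed pair could be two long-lived populations, and any protective response they share would cancel out of my gene list.

Can I argue that D-serine is inactive because it can't meet the cell's serine requirement? No, it helps regardless, and at 10 mM it does so without a pH shift. Its mechanism remains open.

For each dose I'll compute L minus unsupplemented for the whole gain, D minus unsupplemented for the control's own gain, and L minus D for the stereospecific advantage, all with confidence intervals. My expectation rests on a single strain and medium, so our counts get the final say.

I'll request all five groups. At 5 mM, where D-serine should do nothing, I get the cleanest L-specific comparison. At 30 mM, the unsupplemented pellets let me see shared responses, though I'd need osmolarity-matched cultures to assess osmotic ones. Candidate deletions then get tested at both doses against their own untreated baselines.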